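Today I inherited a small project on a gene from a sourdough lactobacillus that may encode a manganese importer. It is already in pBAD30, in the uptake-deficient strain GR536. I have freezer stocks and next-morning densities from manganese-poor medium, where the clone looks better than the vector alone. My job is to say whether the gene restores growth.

A density gap can come from harm to the control as easily as from benefit to the clone. Unmodified pBAD30 promotes lysis by GR536's resident ϕ80, and merely filling the cloning site can relieve it.

So I will add two cultures, one without plasmid and one with a disabled gene. I want six-minute readings on a linear scale to expose early crashes, plus plaque counts from supernatants taken around any stall. If both additions match my clone, I have no rescue. It must outperform sound controls specifically under manganese limitation.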